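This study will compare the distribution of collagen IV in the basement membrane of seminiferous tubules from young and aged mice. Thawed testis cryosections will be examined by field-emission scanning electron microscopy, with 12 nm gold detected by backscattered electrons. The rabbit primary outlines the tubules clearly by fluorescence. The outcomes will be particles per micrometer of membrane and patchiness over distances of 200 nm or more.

Most investigators would start with gold anti-rabbit, which can label dense matrix sparsely despite clear fluorescence, probably through poor penetration. Apparent gaps would then say little about collagen. We will instead analyze sections treated sequentially with primary, unconjugated goat anti-rabbit IgG, and gold anti-goat IgG. The intervening antibody may supply more reachable binding sites, and its added offset of up to roughly 15 nm is acceptable here. Since the advantage is not established for this tissue, we will first check counts against two-layer labeling and controls omitting either unconjugated antibody.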